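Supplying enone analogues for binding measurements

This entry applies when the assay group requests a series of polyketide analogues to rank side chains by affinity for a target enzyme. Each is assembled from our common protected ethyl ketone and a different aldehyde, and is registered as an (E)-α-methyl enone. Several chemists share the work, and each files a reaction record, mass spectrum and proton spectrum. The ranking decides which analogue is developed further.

A fair ranking requires consistent alkene geometry, which a correct mass cannot establish. The final elimination does not necessarily converge on E, so step 3 matters most.

1. Choose silyl protection. Remote acetates or carbonates on the ketone can cause degradation during the aldol reaction, and an enal's homoallylic benzoate can eliminate to a triene.
2. Add LiTMP (2 equivalents) dropwise to the ketone in THF (about 0.05 M) at −78 °C, and stir for 30 minutes. Slow addition limits warming.
3. **Warm only to −50 °C for 20 minutes, and log the internal temperature.** This normally allows full conversion and excellent E selectivity. Exceeding −30 °C can cost about a quarter of the product as Z, possibly by changing which aldol diastereomers form.
4. Recool to −78 °C, add aldehyde (1.5 equivalents), and stir for 2 hours. Quench with aqueous bicarbonate and chromatograph. Pool the adducts, since those formed cold can go forward together.
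5. Install the leaving group with acetic anhydride (4 equivalents) and DMAP (5 equivalents) in THF at 0 °C for 30 minutes. Quench with pH 7 buffer and purify.
6. Form the alkene with DBU (35 equivalents) in THF overnight at room temperature. Quench with pH 7 buffer, save a crude sample, and purify. Plan on roughly 60–65% overall.
7. Integrate the crude β-vinyl signals, because chromatography can alter the ratio. E normally lies downfield, near δ 6.6 for enones or δ 7.0 for dienones. Confirm it by an NOE between the α-methyl and γ-protons.
8. After a temperature overshoot, separate the isomers or start again colder. Recooling and excess DBU are unreliable remedies, and submitting a mixture could make a good side chain look weak.
9. Pilot each new pairing at two enolization temperatures, through elimination. The evidence covers few ketones, the Z estimate is untested for enals, and other bases or simpler ketones may differ.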